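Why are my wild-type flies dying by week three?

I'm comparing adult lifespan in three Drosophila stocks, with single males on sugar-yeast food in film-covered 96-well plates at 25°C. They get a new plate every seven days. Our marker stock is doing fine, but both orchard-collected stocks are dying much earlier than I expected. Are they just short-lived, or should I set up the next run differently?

Most people would first try bigger wells, assuming the food is drying out. That doesn't rescue survival, and older flies may fare worse. The likelier culprit is condensed water, which some stocks seem to tolerate better than others, so your healthy marker stock doesn't clear the setup.

Keep your 96-well plates and replace them every 2–3 days for all three stocks, letting the food surface dry before sealing. The cause isn't proven, so look for wet or stuck bodies. If the lifespan gap narrows, distrust it as an ageing difference.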